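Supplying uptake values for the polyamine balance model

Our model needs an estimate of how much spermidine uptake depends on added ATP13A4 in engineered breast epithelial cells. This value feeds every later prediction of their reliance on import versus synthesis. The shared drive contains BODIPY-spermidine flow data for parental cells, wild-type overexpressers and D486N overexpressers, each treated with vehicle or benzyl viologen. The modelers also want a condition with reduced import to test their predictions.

1. Do not enter vehicle minus benzyl viologen as the ATP13A4 contribution. Although this drug reduces native uptake in certain cells, it can leave these overexpressers just as bright. The model would then treat a major import route as negligible.
2. Enter background-corrected wild-type vehicle minus D486N vehicle, in relative units. The mutant cannot pump, so the difference estimates transporter-dependent signal.
3. Create the reduced-import condition by pretreating all three lines for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone) (MGBG), alongside vehicle controls. This spermidine analog competes for uptake.
4. Label with 1 µM probe for two hours, wash, and measure mean fluorescence. Check survival, because overexpression increases MGBG sensitivity.
5. Report the fraction blocked as 1 − (wild-type MGBG − mutant MGBG)/(wild-type vehicle − mutant vehicle), because inhibition may be partial.
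6. Tell the modelers that MGBG also inhibits S-adenosylmethionine decarboxylase, so they cannot assume that synthesis stays constant.
7. Pilot both drugs before extending the model to another line, because the overexpression evidence covers only one background.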